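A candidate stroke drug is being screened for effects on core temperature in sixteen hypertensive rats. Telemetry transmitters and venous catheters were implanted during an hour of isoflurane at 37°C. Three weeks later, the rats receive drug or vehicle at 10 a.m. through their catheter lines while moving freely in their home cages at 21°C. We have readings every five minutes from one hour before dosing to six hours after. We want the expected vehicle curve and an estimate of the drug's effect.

Rats returned to a 21°C cage straight after isoflurane can drop to about 34.5°C within an hour, because thermoregulation recovers more slowly than consciousness. Here the surgery was three weeks before dosing and the animals are awake throughout. That cause is absent, so the ordinary baseline comparison applies, with no recovery dip or added warming.

A rat with intact regulation balances heat loss with heat production at this room temperature. Each reading can therefore be written as the animal's own baseline, plus a shared effect of time of day and dosing, plus any drug effect, plus noise. The analysis removes these terms in turn.

1. Draw the expected vehicle curve near the normal daytime value of about 37°C. Allow for gentle daily drift and perhaps a small, brief rise from the disturbance of dosing.
2. Average each rat's readings over the hour before dosing to obtain its baseline, B.
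3. Calculate D(t) = T(t) − B for every later reading. This removes stable differences between animals and transmitters.
4. Average D(t) within each group. The vehicle mean estimates the shared effect of time and dosing.
5. Subtract the vehicle mean from the drug mean at each time. What remains estimates the drug's effect on temperature.
6. For a single test, average each rat's D(t) over the six hours, giving one value per animal. Successive readings from one rat are correlated and cannot count as separate replicates.
7. Take the difference between the group means of those values. Its standard error is √(s₁²/n₁ + s₂²/n₂), where s is each group's standard deviation and n is its number of rats. Use Welch's t method for the 95% confidence interval.

Plot the absolute temperatures alongside the differences. If the treated rats cool while the vehicle rats hold steady, the straightforward reading is right, and the drug lowers temperature in awake animals.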